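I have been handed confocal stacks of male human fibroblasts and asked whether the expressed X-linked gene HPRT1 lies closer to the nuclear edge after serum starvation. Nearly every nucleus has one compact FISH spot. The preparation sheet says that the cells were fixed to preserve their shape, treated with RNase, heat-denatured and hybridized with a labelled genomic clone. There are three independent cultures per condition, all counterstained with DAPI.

Most people would begin by measuring from each spot to the edge of the DAPI signal, and that is my inclination too. It requires the spot to be where the gene is.

That assumption can fail when a probe detects RNA. Transcripts can gather in one neat focus far from their source, so an RNA spot needs checking against a DNA probe before it stands for an allele. These cells, however, were treated with RNase and denatured, and the probe is bound to the chromosomal DNA itself. One spot is what I expect from a single X chromosome. I have no RNA intermediary to validate.

I will therefore segment the nuclei in three dimensions, find each spot's centre and calculate its shortest distance to the boundary in micrometres, using the correct voxel dimensions. Starvation may alter nuclear size, so I will also express distances relative to that size. Then I will summarize each culture and compare conditions with cultures as the replicates. I can report the result as the position of the HPRT1 locus.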